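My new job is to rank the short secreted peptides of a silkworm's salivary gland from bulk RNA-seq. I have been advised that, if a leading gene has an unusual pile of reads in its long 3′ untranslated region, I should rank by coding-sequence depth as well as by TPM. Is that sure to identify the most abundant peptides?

Left alone, such a pile lifts TPM even when peptide is scarce, as it does in two ant venom genes. Will coding depth remove that contribution? Yes. Will it predict peptides better? That is unproven, and I could demote a poorly captured coding sequence.

I will compare each leader's untranslated-to-coding depth ratio with well-expressed, length-matched controls from its library. For gene-specific skew with sound boundaries and mapping, I will rerank everything by aligned coding bases over coding length. I will report both lists and resolve conflicts by mass spectrometry of saliva, running calibrated, targeted assays before abandoning important candidates.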